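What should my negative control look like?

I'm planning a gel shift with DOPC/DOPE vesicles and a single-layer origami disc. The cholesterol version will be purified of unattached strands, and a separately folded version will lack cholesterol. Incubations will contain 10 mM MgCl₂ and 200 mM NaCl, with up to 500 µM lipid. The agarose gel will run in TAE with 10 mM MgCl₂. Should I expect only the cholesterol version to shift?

Best answer. Most people would worry about loose cholesterol strands competing for the membrane, but your purification deals with those.

I'd look at the ingredient that stays concentrated from tube to tank. When a background component hugely outnumbers the reactants, interactions too weak to notice otherwise can decide what binds. In plant tissue staining, for instance, a high-salt buffer that suits some antibodies makes others label poorly, probably by weakening their hold on wall sugars.

For you that component is magnesium, and it promotes binding by connecting DNA to lipid headgroups. Both discs may therefore shift, making anchoring look stronger, or less specific, than it is. Your NaCl disperses in the wells, where magnesium could restore adsorption. Experience varies between labs, so run the bare disc to check.

For a cleaner measurement, keep magnesium out of all four places: sample, vesicles, gel and running buffer. Filter-wash both discs five times into 50 mM HEPES, 500 mM NaCl, pH 7.6, since dilution can leave millimolar magnesium. Check by AFM that they remain folded, and use the same buffer for the vesicles. Run magnesium-free 0.5× TAE at about 65 V for 90 minutes in ice water. Trust the titration only if the bare disc is unshifted at 500 µM lipid.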